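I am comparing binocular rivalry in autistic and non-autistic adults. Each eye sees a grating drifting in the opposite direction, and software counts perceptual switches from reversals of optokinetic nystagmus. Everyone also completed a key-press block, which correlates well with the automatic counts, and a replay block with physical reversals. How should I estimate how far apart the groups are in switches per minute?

Automatic counts combine the real switches your software catches with spurious ones. Steady false detections plus proportional misses would inflate slow switchers and deflate fast ones, so your raw gap is probably too small, however good the correlation.

In each group, fit measured rate = h × key-press rate + f. Check against replay, since noisy presses also flatten the slope. If the groups share h and f, divide the gap by h. Otherwise the bias could run either way, so correct each group as (measured − f)/h. Report raw and corrected gaps.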